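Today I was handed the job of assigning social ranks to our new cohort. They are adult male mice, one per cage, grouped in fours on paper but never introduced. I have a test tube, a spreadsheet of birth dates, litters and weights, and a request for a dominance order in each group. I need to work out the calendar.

My first thought is a week of contests, but what would they measure? These animals have no relationships yet, and moments of pushing probably won't build any. I should expect continual reversals.

So territory goes on the calendar first. I'll match non-littermates to about two grams and two weeks, and ensure five to seven days of solitary housing. Then I need about six days for twelve resident-intruder sessions per group, covering every pair in both home cages, each for 30 to 60 minutes under dim red light.

I'm tempted to pick out attackers or heavier males, but the useful predictor is relative defense. I'll time fleeing, avoidance, curling and upright fending, and compute self/(self + opponent). Higher should mean lower ranked.

Afterward come seven or more tube days, each with a round robin and its reverse-order repeat. I want four matching rankings consecutively.

This is one lab's C57BL/6J finding, with mixed results elsewhere, so I'll test my own rank stability and winning streaks against coin flips.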